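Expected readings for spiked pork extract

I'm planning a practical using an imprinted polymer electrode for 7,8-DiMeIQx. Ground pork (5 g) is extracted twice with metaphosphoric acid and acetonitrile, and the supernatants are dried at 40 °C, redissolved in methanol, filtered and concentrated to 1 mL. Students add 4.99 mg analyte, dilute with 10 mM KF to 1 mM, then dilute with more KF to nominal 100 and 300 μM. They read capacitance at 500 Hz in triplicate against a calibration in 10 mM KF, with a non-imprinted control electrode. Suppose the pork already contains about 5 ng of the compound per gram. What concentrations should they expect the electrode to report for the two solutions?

The pork is not a true blank, and the electrode cannot distinguish native 7,8-DiMeIQx from the spike, so the two will add. However, 5 g of pork at 5 ng/g contributes only 25 ng, even with complete extraction. The 4.99 mg spike is about 200,000 times larger.

With a molar mass of about 227 g/mol, the spike is 22 μmol and makes about 22 mL of 1 mM stock. Native analyte adds roughly 5 nM to that stock, which becomes 0.5 nM in the 100 μM solution and 1.5 nM in the 300 μM solution. This is an excess of 0.0005%, far below weighing, pipetting or electrode error. To raise the readings by even 1%, the pork would have to contain about 10 μg/g.

The spike goes in after extraction, so extraction losses do not lower it. The 1 mL of extract is also diluted about 220-fold and 73-fold overall in the calibration electrolyte, leaving only about 0.5% and 1.4% methanol, and the non-imprinted electrode provides a check on nonspecific response to the remaining matrix.

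Students should expect readings of **about 100 μM and 300 μM**, corresponding to recoveries near 100% within the uncertainty of their calibration and triplicates. No correction for the compound already in the pork is needed.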